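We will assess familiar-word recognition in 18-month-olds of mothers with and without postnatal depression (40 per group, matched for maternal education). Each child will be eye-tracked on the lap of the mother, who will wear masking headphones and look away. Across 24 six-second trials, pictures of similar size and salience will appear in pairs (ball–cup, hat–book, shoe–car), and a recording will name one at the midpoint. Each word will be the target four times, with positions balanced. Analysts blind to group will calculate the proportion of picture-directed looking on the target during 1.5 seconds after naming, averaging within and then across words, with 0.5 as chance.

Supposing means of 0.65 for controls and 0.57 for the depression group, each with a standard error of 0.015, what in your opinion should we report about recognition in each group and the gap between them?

The first thing I would ask is whether children could score above 0.5 simply by liking certain pictures. Suppose a child gives the ball 70% of her looking and the cup 30%, whatever she hears. She scores 0.70 when the ball is named and 0.30 when the cup is named, averaging 0.50. Because both members of each pair serve as targets and you weight words equally, this cancels even if trials are lost unevenly, provided each word retains some data. It also cancels within each group, so different tastes cannot create recognition.

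A very strong preference could still shrink a real effect, since a child already looking at the ball has little room to look more. On a rough logistic model, a 60:40 preference reduces the naming effect by about 4%, and 70:30 by about 16%. Your groups are 0.15 and 0.07 above chance, so explaining that halving would require preferences near 85:15 in the depression group alone. That is implausible with pictures of similar salience.

Timing matters to the interpretation. Children this age need roughly 0.3 seconds to launch a word-driven eye movement, and often 0.7 to 1 second to switch pictures. Your window captures that response, but a child who is 0.2 seconds slower could lose several points. The score therefore reflects speed as well as accuracy.

I would report that both groups recognise the words, with weaker recognition performance in the depression group. Controls score 0.65 (95% interval about 0.62 to 0.68), ten standard errors above chance, and the depression group scores 0.57 (about 0.54 to 0.60), nearly five above. The gap is 0.08 with a standard error of 0.021 (interval about 0.04 to 0.12, p < 0.001), or roughly 0.8 standard deviations. Describe it as an association between postnatal depression and less efficient familiar-word recognition, without implying causation or that these children know fewer words.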